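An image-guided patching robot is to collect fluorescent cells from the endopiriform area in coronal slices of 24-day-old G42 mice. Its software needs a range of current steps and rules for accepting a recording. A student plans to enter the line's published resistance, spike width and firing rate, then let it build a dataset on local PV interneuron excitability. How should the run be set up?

The published fast-spiking values come from neocortex, and this robot will be patching outside it.

**1. What would those settings do?**

They would risk overdriving healthy cells and rejecting them. Young endopiriform G42 cells adapt strongly, with resistance around 450 MΩ, spikes about 1 ms wide and maximum rates near 70 Hz. Since voltage change equals current times resistance, a small step moves them about seven times further than expected.

**2. How should the student choose the settings?**

With the rejection rules for these properties switched off, record about five endopiriform and five neocortical reporter cells in the same slices. Compare resistance, spike width and maximum rate. Keep published values if both groups fit, and investigate technique, age or the line if neither does. If only endopiriform cells differ, as expected, program the robot from their measurements and stain for PV.

**3. Can the dataset describe local PV cells generally?**

That requires comparing density and firing with local PV-Cre cells, even if the pilot matches. Until then, file the recordings as G42-labeled cells.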